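A wildlife surveyor naturally assumes that accepting more kinds of sign gives a truer map. Yet each brings mistakes, such as stale droppings judged fresh or distant calls placed inside a plot. Together they make empty ground appear inhabited.

RNA analysts face a related problem. Among millions of reads, some mismatch the genome slightly and align better when split between repeats, producing fictitious introns. Both searches give ordinary errors so many opportunities that they become a substantial share of the discoveries.

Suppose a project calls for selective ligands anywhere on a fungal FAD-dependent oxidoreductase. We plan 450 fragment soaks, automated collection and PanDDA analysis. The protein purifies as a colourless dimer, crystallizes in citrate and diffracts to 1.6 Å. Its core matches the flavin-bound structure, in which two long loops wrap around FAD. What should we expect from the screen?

PanDDA searches hundreds of maps for local oddities, so it too can collect background variation as findings. Colourless protein indicates missing flavin. Its loops may therefore vary between crystals, providing the equivalent of stale sign or misaligned reads. Suspect a long event list in which real ligands are hard to find. This is known for an apo NAD enzyme with good diffraction and a normal fold, but must be checked for a flavoprotein.

Survey and alignment errors are handled in analysis. Here, prevent the variation by screening with saturating cofactor unless its pocket is the target.

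1. Compare apo and holo loop density and B-factors. Choose holo if FAD improves order or you cannot tell.
2. Add FAD before setting drops, aiming above 95% occupancy. Omit substrates and inhibitors.
3. Check flavin and loop density after a mock soak, adding FAD to soaks if needed.
4. Pilot about 40 solvent-only crystals with some fragment soaks. If loop events recur, complete the ground-state model, and change the protein state if they persist.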